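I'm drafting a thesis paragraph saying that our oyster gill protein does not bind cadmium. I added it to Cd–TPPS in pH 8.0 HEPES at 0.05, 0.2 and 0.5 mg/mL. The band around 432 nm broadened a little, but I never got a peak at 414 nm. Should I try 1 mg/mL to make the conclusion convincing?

Hold that paragraph, because these spectra are inconclusive. TPPS stripped of cadmium can attach to protein and absorb at longer wavelengths, mimicking the intact complex. Going higher would probably hide it further.

Return to 0.05 mg/mL and include 0.1% SDS to block that attachment. Compare with protein-free reagent, counting a transfer of absorbance from 432 to 414 nm as evidence of binding. Then add EDTA to the protein cuvette to prove that released dye is visible. Before your thesis claims either outcome, confirm it by calorimetry without dye or detergent.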